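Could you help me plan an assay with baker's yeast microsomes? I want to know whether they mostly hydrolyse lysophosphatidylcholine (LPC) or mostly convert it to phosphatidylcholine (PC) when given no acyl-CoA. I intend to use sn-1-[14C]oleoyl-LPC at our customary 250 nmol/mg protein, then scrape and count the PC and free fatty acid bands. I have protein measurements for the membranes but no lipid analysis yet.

First find out whether your answer depends on the dose. In safflower seed microsomes, oleoyl-LPC near the endogenous level gives mainly PC, while limited evidence indicates that a large excess can give mainly free fatty acid. The cause and threshold are unknown. Yeast may behave differently, so treat this as a risk to check.

1. Extract a portion of the microsomes and measure their LPC per milligram of protein.

2. At fixed protein, set up reactions with 1 and 10 times that pool, and with your customary 250 nmol/mg. If you cannot measure the pool yet, use 10 and 100 nmol/mg for the comparison. Include heated membranes as a blank.

3. Keep your normal buffer and temperature, and take several early samples. Count the remaining LPC to make sure that you stop before it runs out, especially at the lowest dose.

4. Extract the lipids and resolve diacylglycerol (DAG) as well. Develop the plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, then develop it fully in heptane/diethyl ether/acetic acid (70:30:1).

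5. Subtract the blank and express each product as a share of all product label. Labelled DAG probably comes from new PC, so leaving it out could undercount that route. Give totals with and without it. If other products carry negligible label in yeast, your two bands are enough.

6. Digest the PC with phospholipase A2. Credit transacylation only if substantial label is released from sn-2, because acylation by residual acyl-CoA leaves it mostly at sn-1.

7. If you need amounts, correct for dilution by multiplying by (added LPC + endogenous LPC)/added LPC. Call these estimates, since they assume complete mixing and equal reactivity.

If the split holds steady across doses, keep your customary dose. If it moves, work near the endogenous level and report how it changes with dose.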